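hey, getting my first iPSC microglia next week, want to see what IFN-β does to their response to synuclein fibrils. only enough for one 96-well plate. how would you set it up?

I'd run vehicle, IFN-β, fibrils and both, using the inner 60 wells with PBS around the edge. Seed about 20,000 cells per well and allow the supplier's recovery time, with gentle half medium changes.

Pretreat overnight with 0, 100 or 1,000 U/mL human IFN-β, then add vehicle, monomer or sonicated fibrils (about 1 µM monomer equivalent) for 24 hours. Six wells per combination uses 54, leaving three for LPS and three for maximum LDH release.

Measure TNF, IL-6 and LDH in the supernatants, plus CXCL10 to confirm the interferon worked. Then fix and stain for IBA1, synuclein and nuclei.

Check the fibrils for endotoxin beforehand, since it can mimic a synuclein response. Freeze spare supernatant, and treat this plate as one biological replicate. Timing can reverse IFN-β's effect on TNF in infected mouse macrophages. Microglia may differ, so check next time by also adding it together with the fibrils.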